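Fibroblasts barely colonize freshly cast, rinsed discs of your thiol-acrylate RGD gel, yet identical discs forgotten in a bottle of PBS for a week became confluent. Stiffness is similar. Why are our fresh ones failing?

Your fresh discs are most likely leaching something that hinders attachment or growth, which the week in PBS removed. It could be unbound polymer, solvent, unreacted acrylate, thiol or any initiator, even with purified precursors. A rinse only clears the surface.

Soak new discs in about 50 volumes of sterile PBS for three days with rocking and daily changes, then overnight in medium. Thick discs need longer. Seed alongside rinsed discs, comparing counts and spreading at four hours and days 3 and 7.

To confirm, incubate fresh and soaked discs separately in medium for 24 hours, alongside medium alone, then put those media on fibroblasts growing on plastic. If only the fresh extract harms them, it's leaching. If neither does, residues could still be blocking attachment, or soaking may be improving RGD access as the gel swells.

If three days isn't enough, use the full week and check your cure and thiol to acrylate ratio. Keep the soak time fixed, because these gels slowly hydrolyse.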